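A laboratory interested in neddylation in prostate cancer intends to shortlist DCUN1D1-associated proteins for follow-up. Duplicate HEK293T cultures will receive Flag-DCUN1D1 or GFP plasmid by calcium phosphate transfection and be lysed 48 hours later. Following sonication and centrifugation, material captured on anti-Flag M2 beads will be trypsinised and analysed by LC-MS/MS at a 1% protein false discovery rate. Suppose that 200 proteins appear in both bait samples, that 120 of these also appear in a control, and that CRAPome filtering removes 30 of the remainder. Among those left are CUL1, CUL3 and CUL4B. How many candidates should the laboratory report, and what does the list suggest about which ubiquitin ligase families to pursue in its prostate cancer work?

The interactions come from overexpressed bait in HEK293T cells, whereas the question concerns prostate cancer. That would undermine the shortlist if these partners were peculiar to the host line or to excess bait. However, cullins and the neddylation machinery are broadly expressed, including in prostate cells, and DCUN1D1 binds cullins directly as a co-E3 for NEDD8 transfer. Their recovery in both bait samples, surviving both background filters, is what a successful pull-down should give. The cell line is adequate for choosing what to follow up.

The laboratory should report 50 candidates, since 200 − 120 − 30 = 50, or 49 partners if DCUN1D1 itself is among those counted. These are associated proteins and may include indirect partners carried along within complexes.

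The list points to three cullin-RING ligase families: CUL1-based SCF ligases with F-box substrate receptors, CUL3 ligases with BTB proteins, and CUL4B ligases with DDB1 and DCAF receptors. The natural next step is to test whether depleting DCUN1D1 in prostate cancer cells reduces neddylation of these cullins and stabilises their substrates.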